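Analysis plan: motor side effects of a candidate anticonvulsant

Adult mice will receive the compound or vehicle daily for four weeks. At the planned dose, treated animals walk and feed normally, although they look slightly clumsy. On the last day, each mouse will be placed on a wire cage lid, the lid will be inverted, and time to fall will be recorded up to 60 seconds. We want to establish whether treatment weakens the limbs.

The conventional analysis compares mean hang times, but weakened mice can last the full minute by staying still, hooking their hind paws and wrapping their tails. Even a narrow confidence interval around zero would leave substantial weakness possible.

We will therefore film the lid test, scoring movement time, hooking and wrapping, and also use a task with fewer holds. Each mouse will grasp a metal rod, 3 mm thick and about 90 cm long, fixed between posts roughly 60 cm above padding. Across three trials of up to 60 seconds, we will record fall time, hind paw lifting and travel. Reaching a post will count as success.

Trials will be analysed separately, since controls alone may improve. We will use Welch's test, or censor successes at 60 seconds if they are common. We will confirm that most practised controls succeed and that times agree with the footage.

Support for this approach comes from one mutant line, so our videos must establish whether treated mice compensate similarly. Rod failure will be reported as motor impairment, because coordination and trunk control also contribute.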